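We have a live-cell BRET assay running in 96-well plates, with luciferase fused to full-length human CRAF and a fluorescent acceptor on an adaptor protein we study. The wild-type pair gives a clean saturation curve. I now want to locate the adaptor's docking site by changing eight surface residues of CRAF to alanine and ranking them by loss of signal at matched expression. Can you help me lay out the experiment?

The usual scan treats each drop in BRET as a damaged contact, but living cells can also switch the mutant off. Phospho-S259 helps 14-3-3 hold CRAF inactive, and an alanine elsewhere could lower your signal by increasing that phosphorylation. Matching expression does not control for this.

Build the plate around pairs. After verifying the site's position in your construct, make each substitution in both ordinary CRAF and CRAF S259A. With the two parents, you will have eighteen donors to read together at matched acceptor-to-donor ratios. Score each mutant against its own parent, because S259A may shift the signal by itself.

The plate reader cannot report phosphorylation here, so precipitate the donors from parallel cultures and measure phospho-S259 divided by recovered CRAF. S259A provides the antibody's negative control.

Mutants with extra phosphorylation whose BRET returns on S259A probably act through regulation, although a partial return leaves a contact role open. Take those that stay low on both backgrounds forward to folding tests and a second partner. Evidence for this effect is limited, and the pairs will show whether it affects your scan.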